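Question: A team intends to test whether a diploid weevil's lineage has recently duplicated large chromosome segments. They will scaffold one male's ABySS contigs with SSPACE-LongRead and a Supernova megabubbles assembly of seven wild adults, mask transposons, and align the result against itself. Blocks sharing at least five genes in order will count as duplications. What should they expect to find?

Model answer: The test searches for similar pairs, and one of its raw materials already contains similar pairs for an unrelated reason. If construction lets that material through, the analysis will rediscover how the data were stored and present it as biology.

The megabubbles format stores both haplotypes of phased regions. Once installed on different scaffolds, these have the same genes in the same order, exactly as the criterion demands. The team should expect abundant, nearly identical blocks whether or not any segment has truly duplicated.

A haplotype-redundant guide can impose this pattern on clean contigs, with many or most complete BUSCOs falsely duplicated too. The team should use one individual and one pseudohap2 pseudo-haplotype. They should screen it for remaining alleles by BUSCO duplication, half-depth regions and excess length over a k-mer estimate, then run Purge Haplotigs and rescreen if needed. Finally, they should map raw reads to a nonredundant assembly. Candidate duplicates represented there once should show about twice the median depth of single-copy genes if real, and should then be retained. A ratio near one marks them as artifacts.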